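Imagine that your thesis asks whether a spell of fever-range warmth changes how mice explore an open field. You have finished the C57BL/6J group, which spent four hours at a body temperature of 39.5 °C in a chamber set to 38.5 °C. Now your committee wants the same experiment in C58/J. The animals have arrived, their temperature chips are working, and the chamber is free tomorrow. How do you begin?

You begin by turning the dial down five degrees. C58/J mice hold your target at about 33.5 °C. Leave the dial alone and they climb past 40 °C, even though they are the cooler strain at rest. Whenever you change strains, take two or three animals and start several degrees under the familiar setting. Read them every five minutes, wait for a plateau, and only then add half a degree if they fall short. Back off as any mouse nears 40 °C. Your groups have had the same treatment when their body temperatures match.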